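In the hinged ADP-binding protein ParM, fusing fluorescent proteins to the adjacent termini gives a working FRET sensor, and yields more candidates in bacterial screening than inserting them into two loops that close by about 20 Å. Choosing sites only by how far they move would miss this sensor.

FRET, the transfer of energy from a donor fluorophore to an acceptor, depends on both distance and orientation. The terminal fusion may respond because binding rotates the fluorophores, although a small distance change could also explain it. Why the loops yield fewer candidates is unknown.

Whether termini beat other insertion sites, or win in other proteins, isn't established. For any hinged binding protein with adjacent termini, include terminal fusions and compare the designs cheaply.

Build small terminal and insertion libraries with the same fluorophore pairs. Screen equal numbers with and without ligand at fixed pH. Use desalted lysates or purified protein, because the cells' own ligand can saturate a sensor. Keep clones whose donor and acceptor emission peaks move reproducibly in opposite directions, whether FRET rises or falls. Retest the best alongside a mutant that cannot bind ligand. If that mutant responds, fix the assay first. If neither library responds, check binding and change sites.

A workable recipe for building and refining the libraries follows.

1. Use mTFP1 as donor and mVenus as acceptor. Cross the native form and four circular permutants of each, giving 25 pairs. Permutants have relocated chain ends, which changes how they attach.
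2. Vary each linker of the best clones over three, five and seven residues. Polyproline linkers bring no clear further gain in the ParM terminal fusion.
3. Confirm reversible FRET changes by measuring donor lifetime.
4. Titrate purified sensor with ligand, competitors and mixtures, then recalibrate where you will use it.

Expect a modest signal from the ParM sensor. ADP raises its donor-to-acceptor emission ratio by up to about 10% in solution. On the surface of HEK293 cells, the response is about half that and needs more ADP. ATP also triggers the purified sensor, and at about 50 μM abolishes its ADP response. Acidity raises the ratio even without ADP. If you screen live bacteria by inhibiting metabolism, a response could therefore reflect ATP or pH.

Choosing sites by structural change does work for small-dye ParM sensors based on quenching or solvent exposure. Check that such sites accept a whole fluorescent protein before reusing them.

For fluorescent proteins, let the comparison decide. If insertions respond better, pursue them. If terminal fusions respond as well or better, keep them and optimize their linkers.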